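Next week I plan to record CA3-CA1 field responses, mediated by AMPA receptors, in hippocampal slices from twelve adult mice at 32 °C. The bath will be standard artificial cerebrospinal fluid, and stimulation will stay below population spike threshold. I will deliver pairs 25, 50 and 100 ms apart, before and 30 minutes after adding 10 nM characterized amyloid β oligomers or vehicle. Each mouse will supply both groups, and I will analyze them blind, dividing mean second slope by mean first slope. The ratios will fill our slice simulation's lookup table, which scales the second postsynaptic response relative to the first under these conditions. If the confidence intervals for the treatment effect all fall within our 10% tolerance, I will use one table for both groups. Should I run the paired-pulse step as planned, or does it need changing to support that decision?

Your lookup table needs the size of the second postsynaptic response relative to the first, and that is what this protocol measures. Paired-pulse ratios can reflect receptor desensitization and recruited inhibition as well as transmitter release, which would complicate a claim about release probability, although results differ between labs on whether desensitization normally lowers the ratio. For your purpose, those contributions belong in the number. Blocking them would give you ratios for conditions you aren't simulating.

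The usual measurement problems look small. Staying below population spike threshold keeps spikes from distorting the slopes. At 25 ms the second response may ride on the tail of the first, but AMPA responses have largely decayed by then at 32 °C, and slope is fairly insensitive to a small residual offset. Dividing the means also avoids the inflation that occasional small first responses cause when individual ratios are averaged.

Could a real treatment effect be hidden? Slices drift over 30 minutes, but your baseline recordings and vehicle group account for that, and drawing both groups from each mouse removes much of the variation between animals. Amyloid β might shrink both responses proportionally and leave the ratio unchanged, but a shared table would still be correct, because it only scales one response to the other. Some peptide can also stick to tubing. That would matter more for a general claim that oligomers have no effect, whereas you are describing a characterized preparation applied at this nominal dose, for this duration, in your setup.

Noise is unlikely to push you into merging the tables, either. You require every confidence interval to fit inside the tolerance, so imprecise data make that test harder to pass. With the mouse as the unit of analysis, I can't promise that twelve will give narrow enough intervals. One that crosses the 10% boundary would leave equivalence unsettled without establishing a difference.

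I am confident that the measurement suits your decision, so run the paired-pulse step as planned. If all three intervals fall within your tolerance, use one table for both groups.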